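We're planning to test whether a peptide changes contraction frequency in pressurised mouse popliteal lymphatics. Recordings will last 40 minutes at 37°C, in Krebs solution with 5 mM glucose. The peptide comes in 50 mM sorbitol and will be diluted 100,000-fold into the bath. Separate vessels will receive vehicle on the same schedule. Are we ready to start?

The usual concern is that vessels run down during recording, but your time-matched controls cover that. What catches my eye is the carrier, since supposedly idle ingredients can alter a tissue's behaviour when there is enough of them. At 16.5–33 mM, sorbitol slows rat diaphragm lymphatics by a fifth to a half without any osmotic change. In that tissue, mannitol is the better osmolyte, though it is dependable for only about 20 minutes. Even glucose suppresses your vessels at 23 mM.

All of this depends on high concentration, which your bath lacks. Dilution leaves 0.5 µM sorbitol, tens of thousands of times below those doses, and your glucose is already at the low reference level.

Go ahead with the stock as supplied. Equilibrate in your normal Krebs, record for the full 40 minutes, and compare changes from baseline between peptide and vehicle.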